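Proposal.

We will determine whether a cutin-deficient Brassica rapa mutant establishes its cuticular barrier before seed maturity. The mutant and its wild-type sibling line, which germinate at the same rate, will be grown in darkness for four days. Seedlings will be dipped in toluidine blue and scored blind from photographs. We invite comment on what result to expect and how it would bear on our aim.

Review. Unequal seedling age might confound staining, but the matched germination answers that objection.

However, a period of vigorous growth lies between the event of interest and its measurement. A defect found after such an interval need not have been present before it.

Blue mutant seedlings are plausible whether or not the embryos were sealed. In Arabidopsis, cutin deficiency can give permeable seedlings from embryos that stain like wild type, perhaps because expansion strains the cuticle. If Brassica behaves similarly, the proposal would date the failure too early.

Please test dissected embryos that are fully expanded but not dried. Establish the timing with a wild-type series, since Arabidopsis embryos begin repelling dye only around mid torpedo, after the cuticle appears continuous, and Brassica may differ. Start with one minute in 0.05% toluidine blue and 0.4% Tween 20, rinsing five times. An embryonic defect should appear as excess staining in intact mutant embryos when stage-matched controls remain pale.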